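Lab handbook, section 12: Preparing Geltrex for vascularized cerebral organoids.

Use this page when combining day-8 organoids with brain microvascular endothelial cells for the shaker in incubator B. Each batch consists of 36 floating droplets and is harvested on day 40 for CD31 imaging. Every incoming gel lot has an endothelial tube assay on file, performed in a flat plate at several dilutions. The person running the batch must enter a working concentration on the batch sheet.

1. Enter 80%, even if that tube assay looks poor. The droplet is a temporary carrier, and as it degrades, cells reach the organoid and form networks there.
2. Mix 20 µL of Geltrex with 5 µL containing 50,000 cells, on ice. This gives a manageable droplet, whereas 60% already breaks easily with collection and shaking.
3. Check each lot on shaken organoids at 80% and neighboring concentrations, because the thresholds rest on limited evidence.
4. Dilute further only if organoid networks are inadequate and softer droplets stay intact, since the culture needs both vessels and surviving droplets.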